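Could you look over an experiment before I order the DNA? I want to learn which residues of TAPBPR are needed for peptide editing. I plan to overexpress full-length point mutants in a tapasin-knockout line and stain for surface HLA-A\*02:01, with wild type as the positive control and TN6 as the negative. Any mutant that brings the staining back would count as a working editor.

That scoring could label editing-defective mutants as working editors. Even TN6, which has lost binding to folded MHC-I, rescues well as a full-length protein, probably by chaperoning nascent molecules inside the cell.

Build your panel by fusing the TAPBPR luminal domain to the HLA-G transmembrane domain. This fusion reaches the surface, and its rescue depends on engaging folded MHC-I, as editing does. First test wild type and TN6 in both formats against empty vector. Proceed if the wild-type fusion rescues while the TN6 fusion stays near baseline, and confirm your conclusions by peptide exchange with purified protein.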